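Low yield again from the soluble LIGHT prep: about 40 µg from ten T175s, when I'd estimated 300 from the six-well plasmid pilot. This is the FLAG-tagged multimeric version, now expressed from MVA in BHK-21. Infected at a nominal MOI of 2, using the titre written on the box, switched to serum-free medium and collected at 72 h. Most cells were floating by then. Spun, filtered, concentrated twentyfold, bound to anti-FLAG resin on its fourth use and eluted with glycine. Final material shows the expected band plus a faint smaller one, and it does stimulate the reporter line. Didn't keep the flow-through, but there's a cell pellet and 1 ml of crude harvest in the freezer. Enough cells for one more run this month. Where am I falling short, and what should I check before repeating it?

My bet is that the harvest never contained 300 µg, since a plasmid pilot predicts MVA yield poorly and your cells were largely spent by 72 hours. Purification losses come next, and your frozen samples can separate the two.

1. Blot crude harvest, pellet and final product as equal fractions of the prep, with a dilution series of purified LIGHT. Assuming 250 ml of harvest, 300 µg means 1.2 µg/ml, whereas 40 µg means 0.16.
2. If crude and pellet are both weak, retitrate the stock and check that the plaques express LIGHT. Compare MOIs of 0.5, 2 and 5 at 24, 48 and 72 hours in spare wells, with and without 1 to 2% serum.
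3. If the crude is strong, suspect tired resin or losses on the filter and concentrator. Use a low-binding filter, skip concentration and batch-bind to fresh resin overnight at 4 °C. Neutralise glycine eluates immediately, and boil a few beads afterwards, since multimers can resist elution.
4. If most is in the pellet, secretion is limiting. Try 32 to 34 °C, plus 50 µg/ml ascorbate if the scaffold is collagenous.

The faint band is probably minor clipping, which an earlier harvest should reduce. Without time to optimise, I'd use a freshly titrated MOI of 3 to 5, a 48 hour harvest and new resin, keeping every fraction. Scaled-up plasmid transfection is your fallback.

If crude yield stays low and your scaffold is SP-D, its collagen domain may be responsible. Such fusions can express well from plasmid but poorly from recombinant vaccinia, and possibly MVA. For later batches, build a collagen-free virus, keeping the N-terminal peptide and coiled coil with a flexible linker before LIGHT, and compare activity per ml from matched infections.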